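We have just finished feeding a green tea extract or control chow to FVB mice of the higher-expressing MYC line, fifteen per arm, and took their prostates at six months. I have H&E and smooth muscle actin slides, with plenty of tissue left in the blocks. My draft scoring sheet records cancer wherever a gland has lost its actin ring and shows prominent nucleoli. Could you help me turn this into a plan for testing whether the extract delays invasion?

Cut adjacent sections and stain them for keratin 5 or p63 before you score anything. Enter a lesion as unequivocal carcinoma only when it infiltrates stroma or fat and basal staining is wholly absent. Neighboring benign glands must be positive, and a further level must confirm the loss.

Your draft would count cribriform prostatic intraepithelial neoplasia (PIN) as cancer, because it frequently has next to no actin despite retaining basal cells. An extract that merely preserved muscle could then seem to block invasion. Let the actin slide show you which borders to examine, and keep lesions with basal cells and no stromal extension in your in situ columns.

Next, delete the nucleolus requirement. The first invasive nests sprout from cribriform glands and look tamer than ordinary PIN. Give them their own column, headed apparent microinvasion, with basal status noted.

These criteria have no established error rate, so read a few blocks with and without basal stains to see how your calls shift. Then freeze the sheet, score blind, and compare arms separately for microinvasion and carcinoma.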